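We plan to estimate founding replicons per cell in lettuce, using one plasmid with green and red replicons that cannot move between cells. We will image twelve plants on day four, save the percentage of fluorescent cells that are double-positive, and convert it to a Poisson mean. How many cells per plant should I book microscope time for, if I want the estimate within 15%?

Spread between cells is the usual concern, but your immobile replicons dispose of that.

Before choosing a sample size, notice that you are saving one number from a process with two unknowns. One will have to be imposed, and any error in it will move into the other, however much data you collect. Memory researchers meet this when they preset how many spots in a picture attract people's recollections of a dot: the fit merges and misplaces regions to obey the count.

Your imposed quantity is an equal share of founders for each colour. Any imbalance makes double-positives rarer, so you would get a precise underestimate and infer too tight a bottleneck. In another plant system, one of two linked replicons can provide only 13–32% of founders despite arriving with its partner, enough at worst to halve the answer. I can only suspect this in lettuce.

Book a pilot first, recording green-only (G), red-only (R) and double-positive (B) cells for each plant. Estimate green founders as ln(1 + B/R) and red as ln(1 + B/G). Their sum is your answer, and their ratio will show any skew. Then size the main session around the rarer single-colour class, which limits precision and leaves no upper bound if empty. Bootstrap whole plants to see whether you are approaching 15%.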